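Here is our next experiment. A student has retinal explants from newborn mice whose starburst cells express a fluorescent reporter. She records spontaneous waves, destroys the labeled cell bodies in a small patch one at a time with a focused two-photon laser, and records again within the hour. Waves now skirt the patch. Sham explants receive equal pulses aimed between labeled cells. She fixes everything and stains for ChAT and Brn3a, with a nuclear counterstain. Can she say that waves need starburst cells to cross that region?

Most of you would first confirm the label, then count the starburst cells, their neighbors and the ganglion cells. For this experiment, that is the right plan.

Think about when it would let you down. If you put an immunotoxin into an eye, it can reach cells throughout the retina, and which ones die depends on what they take up and what they can tolerate. An antibody may stain starbursts alone, yet its conjugate may remove horizontal cells just as thoroughly. In that situation you need vertical sections and something like calbindin to see what happened across the layers.

But how did our student kill her cells? She aimed a laser at each one. Two-photon damage is concentrated around the focus, and there is no toxin for a distant cell to swallow. Her plausible bystanders sit right beside her targets, where the ordinary counts will find them.

So let us proceed. First, she checks in untouched tissue that the reporter coincides with ChAT. Second, she counts ChAT cells within the patch and within sham patches of equal area and similar eccentricity. She uses the stain because a bleached reporter could pass for a dead cell. Third, she counts Brn3a cells and the other neighboring nuclei in those fields, keeping the categories apart. Fourth, she divides each lesion density by its sham density and subtracts the answer from one. That gives her the fraction lost, which she reports with an uncertainty based on animals as replicates. Finally, she compares how often waves cross the patch before and after the pulses, in both groups.

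Suppose the starbursts are gone, their neighbors remain, and waves pass normally through the sham patches. She can then conclude that removing starburst cells interrupted local propagation, and she can do it with the stains she already has.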